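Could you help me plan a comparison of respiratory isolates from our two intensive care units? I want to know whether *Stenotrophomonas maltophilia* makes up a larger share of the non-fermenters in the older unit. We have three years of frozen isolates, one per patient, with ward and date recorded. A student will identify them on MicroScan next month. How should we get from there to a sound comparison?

Secure the species counts first. MicroScan includes a separately entered oxidase result in its biotype, and some products read *S. maltophilia* as positive. That entry alone can rename it as another non-fermenter, shrinking your numerator while routine controls pass.

1. Try two manufacturers' products on *Pseudomonas aeruginosa*, *Escherichia coli* and ideally ten or more independently confirmed *S. maltophilia*. Use the same overnight blood agar cultures and each product's specified timing.
2. Adopt the one that reads *S. maltophilia* as negative while detecting the positive control. Agree beforehand that it decides conflicts.
3. If the student must use the other, confirm every positive with your preferred product. Record both readings and recalculate changed biotypes from the original wells. Retain positives shared by both, as some strains are truly positive.
4. For each unit, divide the *S. maltophilia* count by all non-fermenters. Report the difference with a confidence interval, plus products, lots and counts before and after retesting.

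Evidence for this product effect is limited, so let your own disagreement rate show how much it matters.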